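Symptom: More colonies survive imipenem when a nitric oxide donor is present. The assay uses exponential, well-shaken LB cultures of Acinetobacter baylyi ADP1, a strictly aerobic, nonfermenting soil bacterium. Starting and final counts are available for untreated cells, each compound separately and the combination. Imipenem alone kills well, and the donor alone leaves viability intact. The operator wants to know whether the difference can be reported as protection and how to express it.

Assessment: The ordinary reading is sound, and the LB counts can be used as they stand.

Rich broth causes trouble in this assay when a metabolically flexible organism, such as E. coli or Salmonella, shows little or no protection. Those bacteria appear to maintain proton motive force by fermenting or switching electron acceptors when NO inhibits their oxidases, so the antibiotic keeps killing. Such a result calls for the same dose in minimal glucose, an uncoupler control and a membrane potential reading.

ADP1 depends on aerobic respiration and lacks those fallbacks. Organisms that rely heavily on respiration can be protected even in rich broth, and protection is already visible here. There is no hidden effect to recover by changing the medium.

Procedure:

1. Convert colonies to CFU per mL, using plates in the countable range and correcting for dilution and plated volume. Record empty plates as below the detection limit.

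2. Check in the run record that the compared flasks had the same starting density, shaking, antibiotic concentration and exposure time. Confirm that samples were washed or diluted enough to prevent drug carryover.

3. Work out the surviving fraction for each flask as S = final CFU / initial CFU.

4. Verify from those fractions that untreated cells grew, imipenem caused a clear decline, and the donor caused none.

5. Express protection as log10(S with donor and imipenem / S with imipenem only). Zero means no effect, and each unit represents a further tenfold gain in survival. If the imipenem-only count was below detection, give the result as a lower bound.

6. Calculate this separately for independent cultures, and present the individual values with their mean and variation.

Reporting: State that the donor protected A. baylyi ADP1 from imipenem in aerated LB, and give the concentrations and sampling time. Colony counts establish improved survival. They do not identify its mechanism or demonstrate inherited resistance, so keep the claim to survival under those conditions.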